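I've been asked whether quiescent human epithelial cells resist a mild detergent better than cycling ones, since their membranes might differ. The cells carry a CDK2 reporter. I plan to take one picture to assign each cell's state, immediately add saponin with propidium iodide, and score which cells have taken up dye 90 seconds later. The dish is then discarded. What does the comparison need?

The first thing to settle is whether each cell will still be in its assigned state when I score it. That becomes a problem in survival experiments lasting a day or two. Stress drives many cycling human epithelial cells into CDK2-low quiescence, and a group labeled cycling ends up as a mixture by the time its members live or die.

My whole experiment lasts 90 seconds. Leaving the cycle involves building up inhibitors such as p21 and losing CDK2 activity, which takes far longer than that. Any cell that admits dye does so in the state I photographed. Whatever saponin might have triggered later has no way to affect a result I've already recorded, so the starting labels are the right ones.

I'll assign states from the reporter's cytoplasmic/nuclear ratio in the first picture and find the same cells in the second. For each dish, I'll divide dye-positive cells by total cells in each group, then compare the quiescent and cycling fractions across replicate dishes with a paired test.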